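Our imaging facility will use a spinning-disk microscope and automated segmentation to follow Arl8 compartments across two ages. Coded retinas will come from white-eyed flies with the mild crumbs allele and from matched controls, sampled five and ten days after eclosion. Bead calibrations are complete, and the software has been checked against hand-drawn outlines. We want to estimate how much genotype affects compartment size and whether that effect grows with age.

The genotype-by-age model will include only cohorts housed under 12-hour days of 2,100–2,500 lux with fully dark nights, which preserves this mutant's retina through day ten. Gentler lighting could flatten both estimates, because no microscope can detect a light-dependent enlargement that never developed.

As the settings come from one laboratory, a preliminary batch must show undamaged rhabdomeres and control Arl8 spots aligned near the rhabdomere bases. Unaligned spots with few clusters will suggest weak lamps, while frequent large clusters will suggest overexposure or nighttime leaks. Extending the pipeline to other mutants will require recalibrating intensity and duration.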